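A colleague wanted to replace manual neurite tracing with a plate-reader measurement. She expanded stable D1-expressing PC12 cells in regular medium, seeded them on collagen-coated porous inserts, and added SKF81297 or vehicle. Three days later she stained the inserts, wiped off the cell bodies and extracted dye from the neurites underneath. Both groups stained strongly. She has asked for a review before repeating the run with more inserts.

Restart the culture with 10 µM haloperidol present through growth and seeding, then replace it with 10 µM reserpine for the assay. PC12 cells secrete dopamine, and those carrying D1 apparently respond to it by growing neurites, even as a stable line. The dye captures all that accumulated growth, so extra inserts would leave the high background untouched.

Make the switch one day after seeding. Rinse both faces of the membrane thoroughly, since retained haloperidol would oppose the agonist. Put reserpine in both compartments of vehicle and agonist inserts and leave it for the full 48–72 hours. It depletes stored dopamine, which would otherwise restart growth once the receptor is unblocked. Normalize to cell counts from matched inserts, then subtract the reserpine-plus-vehicle signal from the reserpine-plus-agonist signal.

This explanation is inferred from drug responses in one line, so she should check it in hers. Untreated D1 cells should stain more than parental cells, reserpine or 10 µM SCH-23390 should reduce the excess, and 10 µM SKF81297 should restore staining under reserpine.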